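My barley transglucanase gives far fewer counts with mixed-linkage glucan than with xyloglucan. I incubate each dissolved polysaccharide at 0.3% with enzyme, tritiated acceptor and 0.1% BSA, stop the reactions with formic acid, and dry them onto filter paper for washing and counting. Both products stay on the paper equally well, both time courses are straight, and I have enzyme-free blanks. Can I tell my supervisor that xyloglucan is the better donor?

Yes, for these conditions you can. Such comparisons can mislead when insoluble cellulose is a donor, because at 0.1% BSA the enzyme probably sticks to the fibres and reaches few chains. That calls for a BSA titration into the percent range and a retention check. Your donors are both dissolved, and the enzyme meets paper only after the reaction has stopped, so the paper cannot affect either rate. Keep your mix, subtract the blanks and fit the slopes. Report the mixed-linkage glucan slope divided by the xyloglucan slope, with its uncertainty and your assay conditions.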